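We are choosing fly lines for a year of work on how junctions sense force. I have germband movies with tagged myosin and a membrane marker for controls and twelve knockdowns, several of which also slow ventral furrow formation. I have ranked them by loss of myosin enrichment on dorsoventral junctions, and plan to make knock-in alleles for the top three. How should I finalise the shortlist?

First, rerank the lines by each cell's polarity amplitude, regardless of its direction. Fit I(θ) = m + a·cos2θ + b·sin2θ to the cell's mean junction intensities in every frame, with θ taken from the anteroposterior axis. Calculate A = √(a² + b²) for that cell, and average afterwards. Combining a and b across cells would penalise lines merely for being poorly aligned.

The furrow's pull turns myosin-rich junctions dorsoventrally. A knockdown that weakens it could therefore top your list while recruiting myosin normally, since being 30° off axis halves a projected score.

Then complete the selection as follows.

1. Set time zero at extension onset, and confirm it with an unaffected landmark, such as the first lateral ectoderm divisions.
2. Verify equal reporter copy number and microscope settings. For each line, reassign intensities randomly within cells to find the noise floor, since noise can disguise weak polarity.
3. Chart cell elongation and the orientations of cells and junctions over time to identify lines that deform differently.
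4. Compare A, dA/dt and mean junctional density against controls, calculating confidence intervals across embryos.
5. Score alignment separately as |δ|, where δ = ½·atan2(−b, −a), and inspect A·cos2δ. Lines that fall behind only after this projection probably have alignment defects.
6. Relate intensity change to length change on junctions lying along the pull. If stretch drives enrichment, they should gain density faster than unstretched junctions at the same stage. Merely keeping pace suggests that dilution is being offset.

Favour lines whose amplitude is reduced or rises slowly despite normal deformation, especially if they lose a stretch response seen in controls. Published findings on that response are inconsistent, and small effects are hard to exclude, so establish whether your own controls show it before ordering the alleles.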